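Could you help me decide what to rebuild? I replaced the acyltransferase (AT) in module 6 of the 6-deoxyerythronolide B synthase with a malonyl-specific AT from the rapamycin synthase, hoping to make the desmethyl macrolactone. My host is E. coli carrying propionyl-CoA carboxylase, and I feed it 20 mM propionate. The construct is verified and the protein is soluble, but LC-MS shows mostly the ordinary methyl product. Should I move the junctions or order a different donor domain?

Keep the construct for now, and retest it with more malonyl-CoA. Propionate boosts methylmalonyl-CoA, while native malonyl-CoA stays scarce, so even a good malonyl AT can make mostly methyl product. Correcting the supply can shift the ratio over a hundredfold.

First, integrate Rhizobium trifolii matC, the malonate importer, and matB, the malonyl-CoA ligase, at a neutral site under lacUV5. Malonate alone does little.

Next, grow cultures in rich defined medium to an OD600 of 0.6 and cool them to 18 °C. Add 0.1 mM IPTG, 20 mM propionate and 20 mM neutralized sodium malonate, and incubate for six days. Your other modules still need the propionate.

Run hosts with and without matBC, each with and without malonate. Report both titres and their molar ratio, and check that the desmethyl titre rises in a way that depends on both additions.

Judge the domain from the supplemented cultures. Evidence across domains is thin, so yours may respond less. If the ratio barely moves, confirm by LC-MS that malonyl-CoA rose before you revisit the junctions.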